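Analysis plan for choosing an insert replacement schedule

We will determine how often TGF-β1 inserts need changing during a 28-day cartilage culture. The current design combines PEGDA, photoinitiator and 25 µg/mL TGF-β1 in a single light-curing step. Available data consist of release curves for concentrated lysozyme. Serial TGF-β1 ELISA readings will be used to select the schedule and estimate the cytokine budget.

Scheduling requires a releasable dose, which the current design may not provide. Photocuring can eliminate nearly all detectable TGF-β1 at this loading, and a flat curve could be mistaken for excellent retention. Lysozyme curves will be excluded because excess protein masks such losses.

The primary analysis will therefore use inserts loaded after polymerisation. Blanks containing 10% PEGDA and 5% anionic 3-sulfopropyl acrylate potassium salt, included to slow release, will be cured, washed for five days, sterilised and rinsed. They will then absorb TGF-β1 from five cast volumes at 2 µg/mL over 24 hours at 37 °C.

Uptake will equal offered mass minus mass in the spent solution and subsequent rinses, adjusted using insert-free tubes. Cumulative collected mass will be expressed against uptake. Replacement will be scheduled before the first feeding interval that falls below the cells' requirement, and the budget will equal inserts needed times mass offered.

This design extrapolates from IL-4 in vitro. We will accept a schedule only if late eluates perform like concentration-matched fresh TGF-β1, with blank eluates as controls.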